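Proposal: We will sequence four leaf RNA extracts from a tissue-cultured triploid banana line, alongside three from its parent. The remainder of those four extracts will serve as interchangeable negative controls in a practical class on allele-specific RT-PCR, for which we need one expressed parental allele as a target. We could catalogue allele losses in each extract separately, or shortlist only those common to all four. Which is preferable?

Review: The second option discards candidates on a single disagreement, and such rules mislead when the rejects include things you wanted. In a deletion survey they would. Cultured plantlets can be chimeric or carry different deletions, so demanding agreement can hide even the commonest one.

Your target, however, must be absent from each of these very tubes. An allele lost in three and retained in the fourth would give some students a band in their negative control. Real deletions may well drop off your list, but none of them could have served. Take the second option, and choose a well-expressed parental allele missing from all four extracts.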